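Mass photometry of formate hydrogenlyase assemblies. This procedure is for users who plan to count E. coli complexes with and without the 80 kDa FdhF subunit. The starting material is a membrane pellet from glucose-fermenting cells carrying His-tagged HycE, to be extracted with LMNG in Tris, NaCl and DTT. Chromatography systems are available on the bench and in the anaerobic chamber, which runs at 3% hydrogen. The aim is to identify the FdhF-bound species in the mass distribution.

Oxygen-sensitive enzymes normally go into the chamber, but this one emerges highly active and essentially without FdhF, most likely because reduction weakens the attachment.

1. Purify in air, which leaves FdhF on some complexes.
2. Confirm co-eluting FdhF by gel and mass spectrometry, since hydrogenase activity cannot establish its presence.
3. Allow for HycC and HycD loss when assigning masses, as air increases it.
4. Reserve chamber preparations for hydrogenase assays, because air-purified material has an impaired [NiFe] site and roughly 20-fold lower uptake.
5. Report your counts as describing air-exposed complexes.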